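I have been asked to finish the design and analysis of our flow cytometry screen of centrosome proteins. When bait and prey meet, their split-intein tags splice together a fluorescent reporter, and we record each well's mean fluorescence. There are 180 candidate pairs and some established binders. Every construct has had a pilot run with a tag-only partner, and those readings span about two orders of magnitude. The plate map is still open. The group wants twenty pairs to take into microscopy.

I should measure background on dozens of presumed non-interacting pairs, fit a line to it on log-log axes, and rank candidates by their height above that line.

My first instinct was to divide pair fluorescence, S, by the product of the bait and prey tag-only readings, B × P. But that assumes background is proportional to the product, and it can rise much more slowly. If the slope were two-thirds, each tenfold increase in B × P would roughly halve the ratio. My shortlist would lose abundant binders and gain faint non-binders.

The plate map matters most, because I cannot fit negatives I never measured.

1. I will reserve wells for about 80 implausible pairings covering the candidates' range of B × P. Centrosome proteins may bind one another, so I need unrelated partners too.
2. I will run negatives, candidates, established binders and all tag-only controls in one experiment.
3. With base-ten logs, I will fit log S = α + β·log(B × P) to the negatives alone. Including candidates could absorb real binding into the line.
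4. I will rank by score = log S − α − β·log(B × P). Zero is expected background, and one is tenfold higher.
5. I will cut at the negatives' 95th percentile, for roughly 95% specificity, and flag candidates outside the calibrated range.
6. I will plot negative scores against log(B × P), looking for a narrow, level band without curvature. Fitting forces a zero slope, so I will also check some negatives held out of the fit.

Evidence for this correction is narrow and comes from a luciferase readout, so I will compare raw, divided and fitted scores on our controls by ROC area and sensitivity at high specificity. If β is near one, division will do about as well. Either way, a low score will not rule out binding.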